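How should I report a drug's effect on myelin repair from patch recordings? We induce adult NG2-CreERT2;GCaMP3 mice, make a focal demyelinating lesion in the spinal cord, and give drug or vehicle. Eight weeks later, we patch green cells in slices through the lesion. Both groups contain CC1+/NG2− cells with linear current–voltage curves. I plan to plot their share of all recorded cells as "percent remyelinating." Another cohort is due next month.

That percentage would not measure remyelination. Native GCaMP3 fluorescence declines as oligodendrocytes mature, so the cells that have rebuilt myelin are the ones you are least likely to see. The remaining linear, CC1+/NG2− cells are probably still differentiating, even months after induction. An effective drug could actually move cells out of your visible pool.

The evidence for dimming is qualitative and comes from cortex, so test it in your lesions as part of the following procedure.

1. Include biocytin in every recording. Stain for myelin basic protein (MBP), CC1 and NG2, dividing the markers among cells if channels are limited.
2. Get antibody through the slice, for example with 1% Triton and four nights in primary. Trust an MBP-negative cell only when nearby myelin stains at the same depth. Spared myelin at the lesion edge can help.
3. Follow each fill through confocal sections about 0.3 µm apart. In a projection, unrelated myelin or debris can look like part of the cell.
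4. Score NG2+/CC1− cells with rectifying curves and sodium currents as precursors. Score linear, CC1+/NG2− cells with ramified, MBP-negative branches as premyelinating. Reserve "myelinating" for cells whose processes continue into MBP+ sheaths, and accept that evidence however the cell was found.
5. Label existing linear, CC1+/NG2− cells that lack MBP or sheath data "differentiating (putatively premyelinating) oligodendrocytes," and say that they were chosen by live fluorescence.
6. Amplify the reporter with anti-GFP in fixed sections from both groups. If sheath-forming cells emerge only after amplification, that supports a bias in your patched sample.

Judge repair from sheaths in the fixed tissue, with the animal as the unit of comparison. Finding no myelinating cells with the pipette would not mean that repair had failed. If you need their physiology, use a reporter that you have verified stays bright at that stage.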